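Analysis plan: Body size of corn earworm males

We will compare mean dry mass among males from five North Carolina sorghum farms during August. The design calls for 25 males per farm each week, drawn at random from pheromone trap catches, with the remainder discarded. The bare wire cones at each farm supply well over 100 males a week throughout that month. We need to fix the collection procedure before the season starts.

Most people would simply keep the existing cones, and here that is correct. Trap shade does affect this night-flying species, and wrapping cone and collector in white cheesecloth increases catches beside North Carolina sorghum. That helps when specimens are in short supply. Our traps already deliver more than four times the quota, so additional males would only be thrown away. We will therefore leave the cones bare, draw 25 males per farm weekly, dry and weigh them, and compare farm means with week included in the model.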